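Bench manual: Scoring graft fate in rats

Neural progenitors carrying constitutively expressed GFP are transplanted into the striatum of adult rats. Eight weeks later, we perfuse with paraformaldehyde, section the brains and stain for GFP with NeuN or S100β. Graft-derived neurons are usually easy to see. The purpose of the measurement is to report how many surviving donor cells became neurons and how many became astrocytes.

1. Reserve neighboring sections for a heating comparison. Routine staining can miss GFP-expressing astrocytes beside vivid neurons, exaggerating neuronal fate.
2. Ahead of blocking, give one series 15 minutes in 80°C buffer (0.1 M Tris, pH 8.0, 50 mM glycine) to expose epitopes that fixation may hide.
3. Stain and image both series alike, including ungrafted tissue in each to define background.
4. Adopt heating if more S100β cells show GFP while ungrafted tissue remains blank. Your own comparison must decide, because evidence is sparse and may not extend to grafts.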